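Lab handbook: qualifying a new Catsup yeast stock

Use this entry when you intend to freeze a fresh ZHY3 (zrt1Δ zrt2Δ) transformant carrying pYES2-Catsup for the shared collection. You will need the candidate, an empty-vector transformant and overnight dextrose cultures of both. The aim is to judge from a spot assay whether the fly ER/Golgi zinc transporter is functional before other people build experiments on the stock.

1. Keep candidates that grow poorly when induced. Catsup releases organellar zinc, and the cytosolic surplus slows even ZHY3. Picking the most vigorous isolate could select an inactive one.
2. Pour galactose/raffinose plates containing nothing extra, 20 µM TPEN or 3 mM ZnCl₂. The chelator relieves zinc excess, whereas the salt aggravates it.
3. Spot tenfold dilutions of both strains on each plate and on dextrose, then grow at 30 °C. Dextrose shows whether the defect requires induction.
4. Compare the candidate on TPEN with the same candidate on the plain induction plate. This comparison matters most, because a weakened vector control can make the strains look alike without any rescue.
5. Check that zinc harms the candidate more than the vector, which distinguishes its response from general metal toxicity.
6. Add zinc back to a TPEN plate, because TPEN also binds other metals. Run a similarly expressed transport-dead mutant to account for protein burden.
7. Freeze an isolate showing both rescue and zinc sensitivity, and record its behavior as consistent with zinc transport into the cytosol.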